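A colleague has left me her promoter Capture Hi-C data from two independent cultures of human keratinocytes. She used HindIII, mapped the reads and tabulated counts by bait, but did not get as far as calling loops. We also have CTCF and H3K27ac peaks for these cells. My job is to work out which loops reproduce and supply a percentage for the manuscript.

That percentage means little without a caller and a matching rule. On identical fragments, I should expect under 10% from ChiCMaxima, nearly a fifth from CHiCAGO and about half from GOTHiC. The highest figure need not mark the best loops. Even good libraries are sampled so thinly that a shared peak often lands several fragments away.

So I'll exclude trans and bait-to-bait pairs and call each culture separately. Then I'll plot the distance from each call to the other culture's nearest call for that promoter. I'll begin with a 20 kb cutoff, about five fragments, and adjust it to that plot. Calls with a partner inside the cutoff count as reproduced. The manuscript gets both exact and tolerant percentages, each divided by the number of calls in the culture concerned.

Labs disagree about whether ChiCMaxima or CHiCAGO reproduces better, so I'll test both under identical rules, inspect overlaid profiles and check CTCF and H3K27ac enrichment. I must also state that a 20 kb match cannot tell us which enhancer is contacted.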